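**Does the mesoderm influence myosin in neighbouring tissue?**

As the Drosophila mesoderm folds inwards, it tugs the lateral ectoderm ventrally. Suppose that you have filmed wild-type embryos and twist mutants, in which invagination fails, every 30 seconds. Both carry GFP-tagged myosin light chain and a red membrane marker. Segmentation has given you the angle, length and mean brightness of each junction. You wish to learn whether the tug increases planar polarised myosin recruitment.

Measure how strongly each cell is polarised separately from where its polarity points. A score referred to a body axis blends the two: a cell tilted by 15° loses 13% of its score, and one tilted by 30° loses half. Because a tug turns junctions towards itself, it can raise such a score without delivering any myosin.

1. Set time zero at extension onset. Confirm the timing with an unaffected event, such as the first lateral ectoderm divisions.
2. Graph cell elongation, cell orientation and junction orientation. Distrust axis-based scores wherever the genotypes diverge.
3. In each cell and frame, fit I(θ) = m + a·cos2θ + b·sin2θ, where I is mean junction intensity and θ is the junction's angle from the anteroposterior axis.
4. Compute the amplitude A = √(a² + b²) cell by cell. This is the decisive step. If you average a and b first, differently oriented cells cancel and alignment creeps back in.
5. Compare A, dA/dt and mean junctional density, counting each embryo once. Reporter dosage and imaging must match.
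6. Obtain the deviation from the dorsoventral axis, δ = ½·atan2(−b, −a). Compare |δ| and plot the projected score, A·cos2δ. A gap that emerges only on projection indicates alignment.

Two controls complete the analysis. Noise makes A positive even in unpolarised cells, so find each genotype's floor by shuffling intensities among a cell's junctions and refitting. Also compare rates of length and intensity change on junctions parallel to the tug. Stretch-induced enrichment predicts faster density gain than in unstretched junctions of the same stage, whereas equal density suggests compensation for dilution.

Projection is still suitable when orientations match, or when polarity along the axis is itself the question. Evidence on mechanical recruitment is limited and varies between laboratories, so run these controls on your own material and give confidence intervals, since small effects may escape detection.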